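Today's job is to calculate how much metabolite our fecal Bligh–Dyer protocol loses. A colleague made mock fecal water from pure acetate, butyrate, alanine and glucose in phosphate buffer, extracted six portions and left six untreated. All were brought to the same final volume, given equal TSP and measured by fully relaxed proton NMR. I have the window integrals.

This mixture contains only pure small molecules and buffer. Extracts of real feces can carry broad background at 1–5 ppm, probably macromolecular, which inflates integrals and calls for ultrafiltration or local-minimum subtraction. Nothing here could supply that background, so ordinary integration is appropriate.

I will divide each integral by its TSP integral, then calculate recovery as 100 times the mean extracted ratio divided by the mean untreated ratio. The shortfall from 100% is the loss, which I will report with its uncertainty for each compound in this mixture.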